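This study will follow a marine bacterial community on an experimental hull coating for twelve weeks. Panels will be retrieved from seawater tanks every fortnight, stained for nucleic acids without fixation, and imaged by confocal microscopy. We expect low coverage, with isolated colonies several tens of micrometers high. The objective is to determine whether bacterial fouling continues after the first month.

Stable biovolume alone will not be accepted as evidence that fouling has stopped. Colonies may take up dye only around their edges, even on mostly bare panels, allowing severalfold growth to escape detection.

Staining will first be extended on mature test panels until colony interiors brighten no further, with sterile panels as background controls. At each retrieval, the largest colonies will be classified as solid or hollow from XZ and YZ sections. Half of every panel will be reserved for detachment, cell counts and intracellular ATP, expressed as concentration × recovered volume ÷ sampled area. Recovery will use filtered seawater and will be checked for residual clumps and cell damage.

Biovolume per area will equal foreground voxels × voxel volume ÷ imaged area. For hollow colonies, we will present this lower bound beside an estimate with outlines filled in each slice. Filling is unvalidated and may include true voids, so it will be compared with counts.

If colonies are hollow and biovolume stays level while counts and ATP increase, we will conclude that fouling continues and use the images only to describe structure.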